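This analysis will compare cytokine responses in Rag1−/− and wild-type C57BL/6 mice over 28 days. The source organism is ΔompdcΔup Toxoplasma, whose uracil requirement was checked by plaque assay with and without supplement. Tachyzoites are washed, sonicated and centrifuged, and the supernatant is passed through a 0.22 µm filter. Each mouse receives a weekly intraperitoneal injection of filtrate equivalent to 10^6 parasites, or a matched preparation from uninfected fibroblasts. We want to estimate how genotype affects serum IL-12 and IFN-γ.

The injected material is a filtered lysate, so it contains no intact tachyzoites. Sonication breaks the parasites, and any survivors are too large to pass the filter.

Had the mice received living auxotrophs, traces of uracil could have supported slow division and given the immunodeficient group a larger exposure. We would then have needed to compare the strain's rescue threshold with that of a tolerated reference. Soluble extract cannot multiply, so we will treat the administered dose as equal across genotypes and use the standard analysis.

Serum will be collected at the same interval after each injection. For each cytokine, we will model log concentration with genotype, treatment, week and their interactions as fixed effects, and mouse as a random intercept. The primary contrast will be the extract-minus-control difference in Rag1−/− mice minus the corresponding difference in wild-type mice, averaged over weeks.

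We will report back-transformed ratios with 95% confidence intervals and apply Holm's correction across the two cytokines. Routine welfare monitoring will apply, and all early removals will be reported.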